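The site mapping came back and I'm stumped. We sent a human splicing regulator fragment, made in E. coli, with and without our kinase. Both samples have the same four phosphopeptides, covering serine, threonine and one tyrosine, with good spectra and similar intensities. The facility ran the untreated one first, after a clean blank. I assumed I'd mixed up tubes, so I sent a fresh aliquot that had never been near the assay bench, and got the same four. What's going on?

Your protein was most likely phosphorylated inside the E. coli, whose own kinases can modify serine, threonine and tyrosine on a protein with no kinase domain. The fresh aliquot and run order effectively rule out a tube swap or carryover.

How often the host does this is unclear, so also check exactly what is being expressed. Some splicing regulators, notably the CLKs and DYRKs, are themselves dual-specificity kinases that autophosphorylate in bacteria. If your fragment includes such a domain, use a catalytically dead mutant or trim it off. Also check for an inherited kinase plasmid, since SR proteins are often coexpressed with SRPK1 or CLK1 for solubility. Sequence the construct, retransform fresh cells and search the existing MS data for kinases.

Good spectra say little about occupancy, and phosphopeptide enrichment can make a fraction of a percent look convincing. The quickest way to tell is an intact mass, with and without lambda phosphatase. A substantial ladder of 80 Da steps that collapses on treatment means heavy phosphorylation, but doesn't identify the kinase. An essentially unmodified protein means trace background, which you can probably live with. Real phosphate can resist phosphatase even when a control phosphoprotein is stripped, so persistence doesn't make the sites false. The facility can check doubtful assignments, including sulfation, which differs by only 0.01 Da.

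To lower the background, treat with lambda phosphatase and 1 mM MnCl₂ for an hour at 30 °C, then repurify so it can't undo your kinase reaction. Recheck by mass spec, since removal may be incomplete. Coexpressing the phosphatase is another option, but test on a small scale, as dephosphorylated RS domains often precipitate.

So far there is no evidence that your kinase added anything, although its sites could be already occupied or invisible. Repeat with a known substrate as a positive control, and check sequence coverage, because trypsin shreds arginine-rich regions and you may need another protease. Keep mapping treated and untreated samples from one prep together, and credit your kinase only with sites that appear or increase. The four you have may not be used in human cells. If the background won't go, use radiolabelled ATP, or gamma-¹⁸O ATP for mapping, so that only new phosphate is counted.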